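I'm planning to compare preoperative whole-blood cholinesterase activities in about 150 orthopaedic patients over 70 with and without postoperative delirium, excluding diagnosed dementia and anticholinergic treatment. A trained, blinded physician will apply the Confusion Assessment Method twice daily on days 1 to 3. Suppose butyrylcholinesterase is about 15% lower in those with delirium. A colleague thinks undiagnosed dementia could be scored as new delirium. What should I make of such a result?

Your colleague's concern is reasonable, because excluding diagnosed dementia will leave some impaired patients in a cohort over 70. However, the Confusion Assessment Method requires acute onset or fluctuation as well as inattention, so stable impairment should not qualify. Severe dementia and Lewy body disease can mislead an assessor, but few such patients should remain after your exclusions. Even if a fifth of your cases were misclassified, their activity would have to be 75% below that of controls to create the whole difference. That is implausible. Mild dementia is much more likely to predispose patients to real delirium.

Following the enzyme itself, butyrylcholinesterase is made in the liver and circulates in plasma, so whole-blood activity depends partly on haematocrit. It is stable during ordinary handling, and sampling before surgery avoids dilution by operative fluids and blood loss. If the patients who become delirious are more anaemic, their blood contains proportionally more plasma, which would slightly hide a deficit rather than create one.

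The more important influence is at the source. Hepatic output falls with inflammation, poor nutrition and frailty, all of which also favour delirium. These could readily account for 15%, particularly if you mix hip fractures with elective replacements. The association would still be real, but it would say little about acetylcholine in the brain.

I would read the result as a credible association between lower preoperative butyrylcholinesterase and subsequent delirium, most likely marking general vulnerability, and not as an artefact of mis-scored dementia. Add a brief preoperative cognitive test and an informant history to establish each baseline, and record albumin, C-reactive protein, haematocrit and surgical urgency. With perhaps 30 cases, you can adjust for only a few of these. Expect the groups to overlap too much for the enzyme alone to predict individual outcomes.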